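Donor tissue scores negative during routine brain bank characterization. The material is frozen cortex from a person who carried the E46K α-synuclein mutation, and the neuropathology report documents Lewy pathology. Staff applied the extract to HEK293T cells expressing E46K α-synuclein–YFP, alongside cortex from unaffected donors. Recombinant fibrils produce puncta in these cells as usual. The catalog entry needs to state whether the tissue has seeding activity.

Do not list the tissue as seed-free. A reporter with the donor's own mutation can still miss brain seeds, and its response to recombinant fibrils does not show otherwise. One possible cause is that the aggregates multiply more slowly than the cells divide.

Pilot full-length E46K,A53T α-synuclein–YFP alongside E46K, wild-type and A53T lines. The double mutant is the reporter to use for brains of E46K mice given E46K fibrils, where E46K is thought to fit the fold and A53T to hasten aggregation. Evidence is sparse even in mice, and patient seeds may behave differently, so treat it here as a candidate.

Confirm aggregates in the sampled block by phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Expose every line to that extract and to unaffected cortex for about four days. Divide total aggregate fluorescence by cell count, judge each line against its own control baseline, and adopt the one with the best separation.

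If none responds, record that aggregates are present but seeding was undetected with these reporters. Consider neurons or a cell-free assay next.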